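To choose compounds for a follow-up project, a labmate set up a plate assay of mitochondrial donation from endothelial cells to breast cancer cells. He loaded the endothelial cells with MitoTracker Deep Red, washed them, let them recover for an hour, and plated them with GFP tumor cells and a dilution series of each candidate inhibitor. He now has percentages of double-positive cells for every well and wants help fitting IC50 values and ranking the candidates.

These curves can rank transfer inhibitors only if the percentages measure transfer. After just an hour, donors are still leaking dye that tumor cells can absorb directly. This background could hide a good inhibitor, while a compound that lowers mitochondrial dye uptake could appear potent. Subtracting one baseline will not fix it, because the background may vary with treatment.

He should rerun the plate with a full day between staining and mixing. The attached endothelial cells get 100 nM dye for 20 minutes at 37°C, a thorough PBS rinse and five medium washes. They then spend 24 hours in dye-free growth medium, with identical timing for every plate. At harvest, he should discard that medium and wash the pelleted cells twice.

A day is a starting point drawn from a small amount of imaging evidence. Each run therefore needs recipients cultured beneath donors in 0.4 µm inserts for the assay's duration. Their positive percentage and median fluorescence should match those obtained with unstained donors. He can then fit the curves and retest the leading compounds using donors that express a mitochondrial fluorescent protein.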